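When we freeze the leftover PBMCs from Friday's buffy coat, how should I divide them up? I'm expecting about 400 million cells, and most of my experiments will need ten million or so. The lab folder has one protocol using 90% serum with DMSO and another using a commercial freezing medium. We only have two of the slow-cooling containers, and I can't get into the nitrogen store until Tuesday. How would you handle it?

I'd freeze about 26 vials of 15 million, giving roughly ten million each after thawing losses. That fits two 18-place containers. If yours hold 12, make 24 vials of about 17 million.

1. Use 90% FBS with 10% DMSO, which is cheap and reliable. Choose the commercial medium if you need serum-free conditions or low ELISpot background.
2. Label vials first, and top up the isopropanol if your containers use it.
3. Resuspend in 13 ml of cold serum, add 13 ml of cold 20% DMSO in serum dropwise, and dispense about 1 ml per vial.
4. Get the containers into the minus 80 within ten minutes or so.
5. Leave them at the back until Tuesday, which is fine, then transfer to nitrogen on dry ice.

Test-thaw one vial before any important experiment.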